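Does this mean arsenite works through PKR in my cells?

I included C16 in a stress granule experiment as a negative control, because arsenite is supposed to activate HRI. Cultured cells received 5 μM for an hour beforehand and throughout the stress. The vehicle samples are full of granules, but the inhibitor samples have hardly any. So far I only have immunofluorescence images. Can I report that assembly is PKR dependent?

Accepted answer: Your images cannot establish that. Used this way, C16 can wipe out granules with no drop in eIF2α phosphorylation, so reasoning from the upstream kinase fails. It shares with actinomycin D the ability to drive nuclear HuR and TIA-1 into the cytoplasm, where they may keep free mRNA from aggregating.

Your priority is a HuR stain of vehicle and drug samples, both stressed and unstressed. For every cell, take mean nuclear intensity over mean cytoplasmic intensity. A decrease relative to vehicle means HuR has moved.

Across several doses and pretreatment times, plot that ratio against granule signal, defined as total granule area × (mean granule intensity − surrounding cytoplasmic intensity). Use endogenous YB-1 for this, as relocation changes the TIA-1 background. Also run a phospho-eIF2α blot. If the band stays strong, the block is downstream or parallel.

To claim PKR dependence, deplete PKR genetically or inhibit it under conditions that leave HuR nuclear. The HuR link is correlative and rests on one cell line, so check it in yours.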